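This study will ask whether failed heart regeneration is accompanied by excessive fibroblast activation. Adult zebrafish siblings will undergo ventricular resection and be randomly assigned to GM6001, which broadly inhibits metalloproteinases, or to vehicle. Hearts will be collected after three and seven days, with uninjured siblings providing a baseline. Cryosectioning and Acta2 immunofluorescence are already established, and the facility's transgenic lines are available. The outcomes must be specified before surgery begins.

The conventional outcome would be interstitial Acta2+ cell density, but here it can both miss activation and falsely suggest it. Fibroblasts responding to resection upregulate postnb and fn1a/b without detectable acta2 induction, whereas GM6001 adds Acta2+ cells that are negative for a col1a2 fibroblast reporter.

Our primary outcomes will therefore be fibroblast abundance and expression of postnb and fn1a/b within fibroblasts. We will identify these cells by a col1a2 reporter and the absence of fli1a, since endocardium also transcribes col1a2.

Acta2 will be analysed separately. Vascular smooth muscle will verify staining and be omitted from scoring. Approximately 650 nucleated cells per heart will be classed as reporter-only, Acta2-only, double-positive or negative. In every group, the fibroblast share will be calculated as double-positive / (double-positive + Acta2-only).

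We anticipate a share close to zero. Because the supporting evidence is narrow, our counts will decide, and tcf21 labelling will check any absence of overlap. Reporter-negative Acta2+ cells will be recorded as unidentified. We will not call them "myofibroblast-like" or attribute contraction or scarring to them.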